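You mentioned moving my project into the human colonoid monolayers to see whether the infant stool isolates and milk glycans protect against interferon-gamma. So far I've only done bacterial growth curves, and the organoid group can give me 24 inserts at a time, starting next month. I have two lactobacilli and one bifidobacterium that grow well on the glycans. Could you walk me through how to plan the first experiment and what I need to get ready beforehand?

Use the first 24 inserts to find an interferon-gamma dose that works and check that the monolayers tolerate your bacteria, then test protection with the next batch. I would give 12 inserts to interferon at 0, 1, 10 and 100 ng/mL in triplicate, nine to the three strains with glycans but no cytokine, and three to glycans alone.

This month, work out CFU per OD for each strain and freeze single-use stocks. Check survival and acidification over 24 hours in the actual colonoid medium, without antibiotics, in a CO2 incubator. The bifidobacterium may struggle in oxygen, so also prepare supernatant from a glycan-grown culture, neutralized and filtered, to try at 5 to 10% against uninoculated broth. Filter-sterilize the glycans and check them for endotoxin. Order human interferon-gamma and 4 kDa FITC-dextran, practice TEER readings, and confirm biosafety approval for the isolates.

Ask the organoid group for one donor line, their usual TEER values and a couple of cell-free blanks. Monolayers typically need one to two weeks to close and three to five days to differentiate. Have them remove all antibiotics, including Primocin, at least 48 hours beforehand.

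On the day, record baseline TEER and distribute inserts evenly across groups. Add washed, glycan-grown bacteria apically, with glycans at 5 mg/mL. Start the lactobacilli near 10⁵ CFU/mL, since they multiply overnight and a heavy inoculum can hide the glycans' benefit, and the bifidobacterium at about one million CFU per 6.5 mm insert. Interferon goes basolaterally. Read TEER at 6, 24 and 48 hours, replacing apical medium daily, and finish with dextran flux, LDH, pH and CFU. Save basolateral medium for CXCL10, which confirms a response even if TEER holds. Pick the dose that lowers TEER by 30 to 50% without much cell death. If none does, extend to 72 hours or add 10 ng/mL TNF-alpha.

The best inoculum for colonoids is uncertain, and a tolerated dose may not protect, so titrate under interferon in the second batch. For a lactobacillus, try 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL with and without glycans in duplicate, leaving eight inserts for bacteria-free controls. Then, at the best dose, test the strain alone, glycans alone, both and neither, each with and without interferon, in triplicate. That uses exactly 24 inserts and shows whether the combination beats its parts.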